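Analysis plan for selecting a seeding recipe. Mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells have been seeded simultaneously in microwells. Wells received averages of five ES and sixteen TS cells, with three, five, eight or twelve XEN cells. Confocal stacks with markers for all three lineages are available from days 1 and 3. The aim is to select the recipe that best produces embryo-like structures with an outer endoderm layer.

The primary outcome will be the fraction of all day 3 aggregates with one ES compartment directly touching one TS compartment and a XEN monolayer surrounding both. Coat continuity alone could select the wrong recipe. XEN binds ES more strongly than TS does, so around ten XEN cells may form a perfect shell around ES alone, while around five leave room for TS to attach.

1. Blinded to dose, we will score ES–TS contact and classify XEN coverage as partial, enclosing ES alone or enclosing both.
2. On day 1, partial coverage restricted to ES will count as normal. Complete ES enclosure will flag possible XEN excess, since little sorting occurs afterwards.
3. Split ES or TS compartments will be tallied separately, as they are linked to variable cadherin expression.
4. We will select the dose with the highest primary outcome, expecting mixed outcomes at every dose from random loading.

No precise threshold is established, and other laboratories' results are mixed. The analyst will check whether TS exclusion actually rises with dose in our lines.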